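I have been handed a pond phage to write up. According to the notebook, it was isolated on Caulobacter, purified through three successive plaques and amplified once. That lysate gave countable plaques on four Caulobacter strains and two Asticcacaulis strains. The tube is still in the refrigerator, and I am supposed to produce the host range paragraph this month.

Writing "this phage infects two genera" today could credit one virus with the work of two. Three picks do not exclude an unrelated companion, and every strain that only the companion infects would wrongly lengthen my list. I have no good estimate of how often that happens, so I need evidence from this tube.

I will have it sequenced, assemble de novo, and account for every contig with substantial coverage, watching for mixed bases too. I also need electron micrographs of plenty of intact particles, so I can plot head sizes and full tail lengths and see whether they cluster.

Suppose I get two of each. Tape measure genes scale roughly with tails, so a gene half again as long should belong to a tail about half again as long. That assignment would be tentative, and useless if the tail sizes largely overlap.

Then I will run genome-specific PCR on plaques from all six hosts, alongside uninfected lawns. A mixture means separating, verifying and retesting. If time runs out, my paragraph will name the lysate and state that purity is unconfirmed.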